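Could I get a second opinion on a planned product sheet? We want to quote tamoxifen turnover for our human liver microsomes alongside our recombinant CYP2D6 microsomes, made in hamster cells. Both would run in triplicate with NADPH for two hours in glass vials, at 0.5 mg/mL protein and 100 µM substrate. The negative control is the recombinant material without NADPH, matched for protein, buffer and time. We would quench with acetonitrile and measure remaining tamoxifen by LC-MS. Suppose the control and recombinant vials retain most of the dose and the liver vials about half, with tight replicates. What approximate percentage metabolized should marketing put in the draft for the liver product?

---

The tempting figure is 50 percent, so I first check what rate it implies. Losing 50 µM at 0.5 mg/mL over two hours means about 830 pmol per minute per milligram, sustained throughout. That seems high for tamoxifen in human liver microsomes, especially as activity usually fades during such a long incubation. CYP3A4 and other liver enzymes could certainly outperform CYP2D6 alone, but I doubt they comfortably explain that much.

What else could remove the signal? Chemical or light-driven breakdown should affect the control too, so its good recovery makes those unlikely. Tamoxifen is a very lipophilic amine, poorly soluble at this concentration and prone to sticking to glass. The vials are identical, but the microsomes also act as a lipid carrier, determining how much drug stays suspended, reaches the wall or comes down with the precipitate. Equal protein does not make human liver and hamster cell membranes equal in lipid content. Acetonitrile should release much of the bound drug, but it also extracts phospholipids, which can suppress ionization differently in the two preparations.

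The control contains only recombinant material, so it cannot reveal any loss peculiar to the liver preparation. Tight replicates do not help, because a recovery or ionization bias would repeat just as well as metabolism. I cannot tell which mechanism dominates, but I see a substantial risk that much of the missing half was never metabolized.

I would give marketing no percentage yet. The true value is probably below 50 percent, possibly far below, and this design cannot estimate it. I would rerun with liver microsomes lacking NADPH for the same two hours, extracting each whole vial with a labelled tamoxifen internal standard. I would also quantify the main products, particularly N-desmethyltamoxifen, and quote only the NADPH-dependent loss that those products reasonably support.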